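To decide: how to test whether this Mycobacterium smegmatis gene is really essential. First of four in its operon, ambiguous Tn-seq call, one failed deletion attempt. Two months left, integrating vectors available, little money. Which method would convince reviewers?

Use a complemented deletion followed by plasmid switching, which separates essentiality from polarity.

1. Clone the gene with its promoter into an L5 integrating vector, and build an in-frame deletion with roughly 1 kb flanks (weeks 1 and 2).
2. Obtain single crossovers, add the complement or empty vector, then counterselect and screen about 50 colonies each (weeks 3 to 6). No deletions in either suggests disrupted downstream expression, since even an in-frame deletion can remove a promoter that essential neighbours need. In that case, complement with the whole operon, cloned in parallel.
3. Swap the complement for differently marked vectors, either empty or carrying the gene (weeks 7 and 8). If you needed the whole operon, both vectors must also express the three downstream genes. Plentiful true replacements only with the gene demonstrate essentiality on that medium.

As time is tight, run inducible CRISPRi alongside. It also silences downstream genes, so include rescue with a guide-resistant copy.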